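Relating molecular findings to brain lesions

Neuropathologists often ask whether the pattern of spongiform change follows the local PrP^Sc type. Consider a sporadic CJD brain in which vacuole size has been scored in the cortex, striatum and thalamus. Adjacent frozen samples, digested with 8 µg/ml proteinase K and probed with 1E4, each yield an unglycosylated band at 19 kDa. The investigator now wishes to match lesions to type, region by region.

Most people would begin by labeling every region type 2. Yet with 1E4, mild digestion can make fragments appear smaller: type 1 and protease-sensitive abnormal PrP can both show 19 kDa. These regions remain untyped. Repeat the digestion across 0–100 µg/ml, probing with 1E4 and 3F4. Read only bands persisting above 25 µg/ml, normally at 50 or more, where type 1, type 2 and non-CJD controls behave correctly. There, 21 kDa supports type 1, while 19 kDa with both antibodies supports type 2. Evidence for the artifact is limited, so let the controls set the threshold.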